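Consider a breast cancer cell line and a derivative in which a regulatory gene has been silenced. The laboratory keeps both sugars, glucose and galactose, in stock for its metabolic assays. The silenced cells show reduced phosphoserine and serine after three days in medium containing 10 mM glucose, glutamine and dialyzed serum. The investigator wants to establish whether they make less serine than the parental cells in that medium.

Tracer choice depends on whether a nutrient in the culture can label 3-phosphoglycerate, the starting material for serine. When a defect appears only on galactose, the available nutrients do this poorly, and a few minutes of labeled glucose added to the existing medium offers a way around the weak signal. Here the defect appears during growth on glucose. That sugar labels the precursor efficiently, and prolonged exposure cannot erase a phenotype that developed in its presence. Standard tracing is therefore appropriate.

Replace the medium with an otherwise identical formulation containing 10 mM [U-¹³C₆]glucose, treating both lines alike. Harvest at least three wells per time point, sampling within minutes for phosphoserine and over several hours for serine. After correcting for natural isotope abundance, express M+3 as a fraction of all isotopologues of each metabolite.

Confirm comparable 3-phosphoglycerate enrichment before examining its products. Lower labeling of phosphoserine and serine, read alongside their pool sizes, then supports reduced synthesis in the silenced cells.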